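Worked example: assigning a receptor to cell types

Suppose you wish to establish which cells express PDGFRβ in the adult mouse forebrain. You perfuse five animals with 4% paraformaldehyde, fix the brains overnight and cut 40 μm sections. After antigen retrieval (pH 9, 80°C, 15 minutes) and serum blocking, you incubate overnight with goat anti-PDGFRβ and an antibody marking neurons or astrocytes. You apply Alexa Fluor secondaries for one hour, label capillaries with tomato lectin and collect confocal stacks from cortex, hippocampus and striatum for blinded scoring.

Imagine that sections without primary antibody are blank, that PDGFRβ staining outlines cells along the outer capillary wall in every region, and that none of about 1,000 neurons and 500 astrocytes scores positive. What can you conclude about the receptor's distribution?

In the regions sampled, PDGFRβ is localized to capillary mural cells, that is, pericytes, and is undetectable in neurons and astrocytes.

The position of the stained cells on the outer capillary wall identifies them, and the blank controls exclude secondary antibody background. Could the method simply be too insensitive for the other cells? Pericytes in the same sections show that retrieval and detection worked, so any missed receptor would have to be much less abundant. Such traces would not alter the conclusion that pericytes are the dominant site of expression. The counts are also ample: zero positives gives rough 95% upper limits of 0.3% of neurons and 0.6% of astrocytes with detectable staining.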